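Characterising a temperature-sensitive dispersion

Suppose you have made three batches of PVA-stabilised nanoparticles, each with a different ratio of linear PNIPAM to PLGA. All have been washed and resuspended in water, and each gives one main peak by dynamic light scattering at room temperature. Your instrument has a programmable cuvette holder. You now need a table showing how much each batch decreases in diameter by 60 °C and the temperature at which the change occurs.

A table drawn from one gentle temperature scan could list a responsive batch as inert. When PNIPAM is not crosslinked, the speed of heating through about 32–35 °C sets the hot size. Particles capable of losing about half their diameter may lose less than a tenth on a slow scan, and holding them hot in water is unlikely to close the gap. They appear to break up on heating, although the evidence for that mechanism is limited. Measure the extent and the temperature of the change separately.

1. Bring all batches to the same concentration. Record five readings at 25 °C, about 10 seconds apart. A volume peak near 10–25 nm suggests free polymer, which intensity plots can conceal.
2. Heat to 60 °C in one move, at no less than about 10 °C/min, and note the sample's actual rate. This step matters most.
3. Allow about 30 seconds, extending this if readings in water drift, and record five readings.
4. Cool to 25 °C and verify recovery. Perform three to five cycles.
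5. Find the transition in another run, stepping by 1 °C from 30 to 36 °C and then to 38, 40 and 60 °C. Divide step size by total ramp, hold and reading time to obtain its effective rate.
6. Where the final sizes disagree, run continuous ramps from 0.1 °C/min to the fastest available, each starting at 25 °C. Fit hot diameter = a − b·log₁₀(rate) for each batch.
7. Tabulate 100 × (1 − hot diameter/cold diameter) from the jumps, alongside rate, weighting, medium and time since heating.

In saline or PBS, read promptly and include a water control, since aggregation may proceed for hours and precipitates may need long cold storage to redissolve. Some PVA-poor batches change little even after a jump. Crosslinked microgels generally equilibrate, so ordinary stepped scans suit them.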